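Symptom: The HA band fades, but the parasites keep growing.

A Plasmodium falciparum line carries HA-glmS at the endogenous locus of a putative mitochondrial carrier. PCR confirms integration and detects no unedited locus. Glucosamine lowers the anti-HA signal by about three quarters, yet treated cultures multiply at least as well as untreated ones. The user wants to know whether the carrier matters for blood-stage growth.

Most people first raise the glucosamine dose and repeat the blot. That risks toxicity and leaves the starting level unknown. The cassette can itself alter expression, and if it has raised output fourfold, removing three quarters merely restores the normal amount. Anti-HA cannot detect this, because it sees nothing in the parent.

1. Bring the unmodified parent back into culture. Grow it and independent tagged clones with and without glucosamine, in three or more biological replicates. Harvest by developmental stage, since editing can alter cycle length.

2. Quantify the carrier in every culture with a native-protein antibody or targeted mass spectrometry. This is the decisive measurement. If neither is available, use efficiency-corrected RT-qPCR within the unaltered coding region, and describe RNA as a proxy for protein.

3. Normalise to a loading control or reference gene. Work out B = untreated tagged / untreated parent, r = treated tagged / untreated tagged, and W = B × r, each with uncertainty. Depletion from wild type is 100 × (1 − W) percent.

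4. Verify that glucosamine changes neither expression nor growth in the parent, and that anti-HA and the native-protein assay give similar values of r.

5. Follow growth in all four conditions, ideally for three cycles or more, because phenotypes can lag behind expression.

6. Make the diagnosis. If B is close to one, your original comparison stands. If B is high and untreated clones have a defect that glucosamine eases, suspect overexpression. If W is close to one, the parasites were never short of carrier, so move to stronger depletion or conditional deletion. If W is low and growth is normal, the remainder may still be doing an essential job.

How often insertion shifts expression, and in which direction, is poorly known. Until you have measured your parent, report only a reduction relative to the untreated tagged line.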